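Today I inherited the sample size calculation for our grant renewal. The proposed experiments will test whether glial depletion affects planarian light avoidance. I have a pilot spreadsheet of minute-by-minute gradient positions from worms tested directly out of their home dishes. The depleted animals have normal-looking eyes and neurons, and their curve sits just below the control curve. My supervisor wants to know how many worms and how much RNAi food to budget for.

Rested planarians can find the dark almost normally without their glia, and a much larger deficit may emerge after sustained stimulation. If I budget from this spreadsheet, I could buy a huge experiment aimed at the least revealing condition.

I need a new pilot first. I will record both groups for five minutes, shake them at 50 to 100 rpm for 20 minutes with an LED 25 to 30 centimeters overhead, and record again without a pause. Spare controls will tell me beforehand whether that load is tolerable and whether the water warms.

With darker positions scored higher, the effect to plan around is d = (depleted after − depleted before) − (control after − control before), including worms that never arrive. For 80% power at a two-sided 5% level, I need roughly 16s²/d² dishes per group, where s is the standard deviation of the dish-level changes.

I will budget generously, because support for this challenge is slim and incomplete depletion could shrink d. Staining the pilot animals will show how complete ours is.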